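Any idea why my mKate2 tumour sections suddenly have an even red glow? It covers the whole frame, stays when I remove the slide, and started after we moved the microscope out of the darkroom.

Room light is almost certainly getting into the microscope. A glow that stays without the slide can't come from your sections or the mKate2, and the timing fits the move. Overhead lights, daylight and monitors all emit wavelengths that pass through a red emission filter, entering through the objective or back through the eyepieces.

To confirm, run a live image with no slide at your usual exposure, with display autoscaling off, and close the excitation shutter. Then switch off the room lights and close the blinds, or cover the stage and eyepieces with black cloth. If the background drops, you have your answer. Send all the light to the camera port, cap the eyepieces and put an opaque cover around the stage, keeping it clear of the lamp housing and vents. A box made of black card works well. Inverted microscopes are especially vulnerable because the objective looks straight at the ceiling.

If darkness makes no difference, check that the transmitted lamp is fully off, then that exposure, gain, binning and offset weren't reset during the move. The metadata from an older image will give you the original settings. If the glow appears only with the excitation on, reseat the red filter cube and check that its filters haven't shifted. Also try blocking the condenser with black card, since a white transmitted-light LED can fluoresce under excitation even when switched off. If you can't shield the microscope well enough, a blackout curtain or a return to the darkroom is the fallback.

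For images already taken, subtracting a blank field acquired at the same settings is fine for display, provided nothing was saturated. I'd retake anything intended for intensity measurements, because room light varies and adds noise that subtraction won't remove.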